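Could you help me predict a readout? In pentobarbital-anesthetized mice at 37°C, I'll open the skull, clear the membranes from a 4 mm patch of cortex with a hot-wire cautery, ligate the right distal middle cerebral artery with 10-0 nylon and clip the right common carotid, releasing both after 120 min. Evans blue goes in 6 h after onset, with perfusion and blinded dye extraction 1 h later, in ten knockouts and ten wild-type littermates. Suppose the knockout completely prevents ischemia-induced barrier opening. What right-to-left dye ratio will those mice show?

I'd get a ratio near 1 if ischemia were the only thing opening the barrier, so I need to weigh the surgical injury. The ligature disturbs only a tiny area, but the cautery worries me. Coagulating membranes takes roughly 60°C or more, and heat diffuses about half a millimetre in a second or two, a large part of the mouse cortex's thickness. Heat-damaged vessels should still leak at six hours, and blocking ischemic opening needn't protect them.

A 4 mm patch covers about 13 mm². Injury roughly 0.3–0.5 mm deep would involve 4–6 mm³, or 2–3% of a 200 mm³ hemisphere. That sounds small, but intact, well-perfused brain retains very little dye. If the injured tissue holds roughly 20–50 times background, it adds about 0.4–1.5 times the entire left hemisphere's content. Fully coagulated vessels would deliver little dye, but the surrounding perfused tissue would leak.

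I therefore expect the knockouts to remain clearly above 1, very roughly 1.5–2.5 depending on the burn, though below wild types. Complete protection would look partial. I'd open the membranes with fine forceps under saline instead, and include shams of both genotypes with identical exposure and suture placement but no occlusion. Complete protection means matching the knockout sham ratio.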